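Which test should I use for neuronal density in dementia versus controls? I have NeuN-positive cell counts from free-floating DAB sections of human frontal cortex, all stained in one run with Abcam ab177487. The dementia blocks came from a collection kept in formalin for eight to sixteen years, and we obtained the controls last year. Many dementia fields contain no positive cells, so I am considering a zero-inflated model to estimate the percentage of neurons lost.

Restain before fitting anything. Rabbit monoclonal ab177487 can label cortex well after one year in formalin yet miss almost every neuron after five or more. Storage alone could explain your zeros, and no count model can recover undetected cells.

Run cresyl violet on neighboring sections to see whether neurons remain. Then try mouse monoclonal Abcam ab104224 at 1:5,000, with heated citrate retrieval at pH 6.0. The reason to choose it is its ability to stain cortex fixed for up to twenty years. Clonality is no guide, as both are monoclonal. Reports from different labs are mixed, so verify it on a sixteen-year block and a recent control, using one development time.

Next, obtain controls with comparable time in formalin. Some NeuN fading persists with the better antibody, and faint cells may fall below your counting threshold. A duration covariate helps when groups overlap, but yours do not, so it cannot reliably separate storage from diagnosis.

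Don't use glial intensity as corroboration yet. Long fixation can raise GFAP while weakening Iba1 and Nissl staining.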